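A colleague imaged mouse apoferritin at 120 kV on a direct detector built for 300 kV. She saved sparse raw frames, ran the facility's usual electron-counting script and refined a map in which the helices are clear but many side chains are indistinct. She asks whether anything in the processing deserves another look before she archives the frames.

Recount before archiving. Conventional counting puts each electron at its event's centre of mass. For events of five or more pixels, the brightest pixel is clearly better, probably because a faint backscatter tail drags the centre of mass away from the entry point. Better still, spread the single count evenly, adding 1/N to each of the event's N pixels. Keep sub-pixel centroids for smaller events, then reprocess from motion correction. This ranking rests on one detector model, so confirm it by comparing half-map correlations with particles and alignments held fixed.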